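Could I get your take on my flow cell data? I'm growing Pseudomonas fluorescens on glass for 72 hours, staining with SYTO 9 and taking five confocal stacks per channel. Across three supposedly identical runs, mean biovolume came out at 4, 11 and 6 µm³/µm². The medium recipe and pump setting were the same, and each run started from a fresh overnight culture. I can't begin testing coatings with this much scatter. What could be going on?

My best bet is variation in the starting population or bubbles stripping the glass, compounded by sparse sampling. Start by comparing the spread among stacks, channels and runs in your existing data. If the stacks within a channel vary threefold, sampling could explain much of it. If whole runs shift together, look at inoculum and temperature.

- Overnight cultures differ in density and growth phase. Subculture to mid-exponential phase, adjust to an OD600 of 0.05, and allow exactly one hour of attachment without flow.
- Bubbles leave bare tracks. Fit bubble traps and bring the medium to running temperature beforehand.
- Five fields can misrepresent a patchy biofilm. Take about ten at preset positions, away from the inlet and walls, with consistent imaging and threshold rules.
- Room temperature and pump tubing drift. Hold the cells at 25 °C and weigh the effluent to check each channel's flow.
- P. fluorescens may already be sloughing by 72 hours. Check by brightfield daily, and use 48 hours if coverage peaks early.

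Next run, count attached cells just after starting flow. Differences at that stage implicate inoculation, while later divergence suggests growth conditions or detachment.

Some scatter will remain, but you can still test coatings. Include two or three uncoated channels in every run and analyse log biovolume with run as a block.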